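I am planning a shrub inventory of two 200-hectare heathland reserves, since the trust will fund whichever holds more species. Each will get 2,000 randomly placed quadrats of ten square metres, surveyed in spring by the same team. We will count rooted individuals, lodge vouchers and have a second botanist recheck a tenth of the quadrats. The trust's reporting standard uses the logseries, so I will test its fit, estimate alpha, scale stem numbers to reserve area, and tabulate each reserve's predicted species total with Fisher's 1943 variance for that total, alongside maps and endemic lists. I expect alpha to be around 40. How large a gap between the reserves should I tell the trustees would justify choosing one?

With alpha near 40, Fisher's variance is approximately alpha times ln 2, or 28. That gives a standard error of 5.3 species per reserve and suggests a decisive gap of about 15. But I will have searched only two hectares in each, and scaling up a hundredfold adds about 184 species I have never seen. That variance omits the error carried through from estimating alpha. Would I know a reserve's total even if I knew alpha exactly? I would not, because 184 is only the expected number of unseen species. Under the logseries the actual number is roughly Poisson, which contributes a variance of 184 by itself.

If I count 50,000 stems, I expect about 285 species. The variance of alpha is then about 40 divided by 6.1, where 6.1 is 285/40 minus one, giving roughly 6.5. Multiplying by the square of ln 100 adds about 138. The combined variance of 322 means a standard error near 18 per reserve and 25 for their difference.

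I will tell the trustees that a gap must exceed about 50 species to justify choosing at 95% confidence, and that anything smaller is unresolved. I will tabulate Fisher's variance as required, but decide using intervals recalculated from the actual counts and areas. I will also explain that this threshold assumes the logseries holds across each reserve, and that patchy shrubs could make it optimistic.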